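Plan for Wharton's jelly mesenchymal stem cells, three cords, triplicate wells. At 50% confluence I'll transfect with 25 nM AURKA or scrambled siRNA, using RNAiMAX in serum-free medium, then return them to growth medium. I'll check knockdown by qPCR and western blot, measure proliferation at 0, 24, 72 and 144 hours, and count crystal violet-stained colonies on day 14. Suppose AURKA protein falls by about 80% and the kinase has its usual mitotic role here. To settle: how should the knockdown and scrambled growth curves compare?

I start from what AURKA does: it supports centrosome maturation, mitotic entry and spindle assembly. Losing 80% should delay or derail enough divisions to slow population growth, even if the remaining kinase lets some cells through.

Would the readout show that? The proliferation assay isn't named. A tetrazolium or ATP assay responds to total metabolism, so enlarged, arrested or polyploid cells could hide part of the deficit. To erase a twofold difference in number, though, the average cell would need twice the signal, and more as the controls kept dividing. I expect at most a narrower gap, which a direct cell count would reveal.

Could transfection itself alter stem cell identity and slow growth that way? Both arms receive the same lipid, RNA dose and serum withdrawal, and this brief, routine exposure is unlikely to convert them into another cell type. If AURKA depletion did nothing, I would see two overlapping curves, perhaps with a shared initial lag. Any senescence following AURKA loss would be part of the knockdown's effect.

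I also wonder about the last time point, because siRNA dilutes with division and cultures left at 50% confluence can fill their wells within a few days. Unless the cells are replated sparsely, controls may plateau while knockdown cells make up some ground. That could reduce the difference at 144 hours, but is unlikely to conceal the earlier separation.

So I expect the knockdown curve to rise more slowly and lie below the scrambled curve. They should start together, differ little at 24 hours while protein is being depleted, and separate clearly by 72 hours. Knockdown should probably remain lower at 144 hours, with the gap depending on recovery and room to grow. The direction should hold across the three cords, though its size may vary.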